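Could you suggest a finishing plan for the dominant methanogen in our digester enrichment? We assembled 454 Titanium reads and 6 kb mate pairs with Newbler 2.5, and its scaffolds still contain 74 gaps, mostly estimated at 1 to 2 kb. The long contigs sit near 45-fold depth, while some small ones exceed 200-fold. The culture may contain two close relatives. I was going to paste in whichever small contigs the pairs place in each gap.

A contig assembled from several copies of a repeat often ends in sequence that belongs beside only one copy. It can therefore match that flank perfectly while overlapping its other true neighbours imperfectly. Newbler contigs can also overlap by hundreds of bases. Pasting would duplicate those bases and misplace the tip, whereas insisting on perfect ends would discard real bridges. Steps 2 and 4 matter most.

1. Run BLASTN with the 1,000 bases bordering each side of a gap against both strands of every contig. Try identity above 95% and an E-value below 1e-10, scoring only the aligned part. These are working values.

2. Accept properly oriented hits that reach into the gap, even with an unaligned repeat tip. Depth over single-copy depth approximates copy number, so 225-fold suggests five copies. There is no established maximum tip length. Examine each alignment, and take a tip matching another gap's flank as support.

3. Continue from the new contigs until you reach the opposite side, letting repeats serve several gaps.

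4. Align the path, cut off conflicting repeat tips, and retain the unique flanks. Then call the consensus with each overlap included once.

5. If the flanks join with or without an element, test its presence first. Target-site duplications can produce a false direct join that mapping misses.

6. Check the added length against the mate-pair estimate. If it is one repeat short, map to two copies separated by 50 Ns. Correctly spaced spanning pairs establish a tandem somewhere. If it is too long, seek clipped reads from a strain lacking the insertion.

7. Preserve similar partial-depth alternatives as strain variants. Assigning them requires more data.

8. Remap the pairs, recheck joins with depth under about five, and polish repeat interiors with long-insert pairs anchored in unique sequence.

Reserve PCR for ribosomal operons, long arrays of short repeats and anything never sequenced.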